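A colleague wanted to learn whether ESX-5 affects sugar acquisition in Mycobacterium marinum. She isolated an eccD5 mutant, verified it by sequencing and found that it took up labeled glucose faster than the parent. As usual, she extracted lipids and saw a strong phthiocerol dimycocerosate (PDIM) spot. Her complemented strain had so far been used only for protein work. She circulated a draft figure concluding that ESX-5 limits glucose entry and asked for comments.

The figure may blame eccD5 for a leak that allowed the mutant to survive in the first place. ESX-5 is normally essential, and selecting mutants enriches for permeable outer membranes. Her PDIM spot dismisses only one source of permeability.

She should compare parent, mutant and complemented strain for ampicillin sensitivity, ideally beside a known leaky control. Cultures at OD600 1.0 are diluted tenfold in 0.5% agar at 37°C and poured onto 7H10, 10 ml per plate, with at least three replicates. Each disc carries 200 µg ampicillin and 25 µg of the beta-lactamase inhibitor clavulanic acid. After the lawns fill in, the cleared area, π × (diameter/2)², indicates how readily the drugs reach the periplasm.

The complemented strain decides the matter. If it regains PE_PGRS secretion but shares the mutant's enlarged zones, a background defect is likely. Differences close to replicate scatter need support from ethidium bromide uptake. She should then repeat the glucose assay with all three, claiming only what complementation reverses in that background.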